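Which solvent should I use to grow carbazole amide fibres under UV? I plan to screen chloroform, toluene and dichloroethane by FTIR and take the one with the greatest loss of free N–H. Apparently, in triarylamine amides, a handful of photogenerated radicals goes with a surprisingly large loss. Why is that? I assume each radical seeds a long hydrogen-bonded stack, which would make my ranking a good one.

That loss does not demonstrate seeding. In chloroform, alkyl triarylamine trisamides do lose much more free N–H than a few percent of radicals would suggest. But the bands that grow, near 3200 and 1566 cm⁻¹, belong to photo-oxidation products, whereas normal stacks absorb near 3290 and 1655 cm⁻¹.

The reason for the disproportion is less secure. One idea is that a radical cation changes several neutral molecules' spectra by mixed-valence association, although incomplete counting by EPR would also fit.

Carrying this over to carbazoles or other solvents is an extrapolation, so check each candidate. Expose half the solution, cover the rest, and take FTIR and UV-Vis-NIR spectra straight away at matched age and temperature. Expect different band positions. Work out 1 − A/A₀, where A₀ is the free N–H area of fully dissociated neutral amide in that solvent, at the concentration and path length used for A.

With matching stack-band growth and no oxidation bands, read that as bonding. With oxidation, it is only a ceiling, and your winner might just be the best medium for oxidation. In that case, choose the solvent where an independent structural method, such as small-angle scattering, best supports fibre growth.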